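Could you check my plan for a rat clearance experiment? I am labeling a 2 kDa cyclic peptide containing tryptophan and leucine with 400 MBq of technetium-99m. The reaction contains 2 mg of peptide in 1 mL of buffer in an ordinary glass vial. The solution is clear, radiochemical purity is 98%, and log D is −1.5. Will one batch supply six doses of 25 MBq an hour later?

Go ahead with your usual vial. Allowing for purity and decay, you have 400 × 0.98 × 0.89, or about 350 MBq, before routine transfer losses, and you need only 150 MBq.

Untreated glass can keep most of a peptide with hydrophobic residues when only about 5 μg is present, even if log D is negative. That calls for silanized glass and extra unlabeled peptide. Your 2 mg is four hundred times as much, so the wall can hold only a negligible share. Assay each syringe as usual and proceed.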